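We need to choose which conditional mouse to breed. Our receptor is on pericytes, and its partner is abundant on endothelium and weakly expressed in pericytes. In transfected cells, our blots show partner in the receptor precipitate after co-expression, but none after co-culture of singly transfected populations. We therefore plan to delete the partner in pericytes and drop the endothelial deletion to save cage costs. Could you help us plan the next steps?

Keep the endothelial line in your plans for now. Your blots also fit a receptor that needs partner in its own cell to engage partner on a neighbour. Pericytes make some, whereas the receptor cells in your co-culture were given none. A pericyte deletion could disrupt either kind of complex, so its phenotype would not distinguish them.

Before breeding, co-culture cells carrying receptor plus V5-tagged partner with cells carrying only HA-tagged partner. Repeat the receptor-only pairing alongside at comparable expression. Precipitate the receptor, blot specifically for HA and normalize to receptor recovery. Accept a signal only if it exceeds those from empty-vector neighbours and from lysates combined after separate growth, and is absent without receptor.

If neighbour-derived HA appears, there is good reason to breed both deletions, and the mice can test physiological importance. If both pairings are negative, prioritizing pericytes is reasonable, though association between cells remains undetected rather than excluded. This dependence rests on limited overexpression evidence, but checking costs far less than restarting a cross.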